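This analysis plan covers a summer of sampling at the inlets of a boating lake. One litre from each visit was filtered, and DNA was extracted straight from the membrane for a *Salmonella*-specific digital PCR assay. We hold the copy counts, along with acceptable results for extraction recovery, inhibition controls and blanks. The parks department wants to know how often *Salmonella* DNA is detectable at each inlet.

The usual calculation divides detections by samples tested, and it runs low when negatives rest on Rappaport-Vassiliadis and tetrathionate broths alone. Both can miss waterborne *Salmonella* that would grow from the pre-enrichment streaked directly onto XLT-4.

Here, DNA came straight from the membranes, so detection never depended on growth in a selective broth. We will therefore use the ordinary calculation for each inlet, counting samples above the assay's detection threshold. We will report the result as the frequency of *Salmonella* DNA detection, with the detection limit stated.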